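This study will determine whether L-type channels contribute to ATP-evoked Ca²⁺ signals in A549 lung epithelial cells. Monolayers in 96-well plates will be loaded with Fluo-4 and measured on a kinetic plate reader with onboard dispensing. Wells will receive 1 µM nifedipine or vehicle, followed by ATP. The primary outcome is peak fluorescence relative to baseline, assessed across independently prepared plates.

Two checks will precede that comparison. First, separate wells will receive 50 mM KCl, substituted for NaCl. If ATP-responsive cells show no entry, L-type involvement will be considered unlikely.

Second, reading will span two untreated minutes and ten minutes from nifedipine dispensing, before any ATP. We will compare (F − F₀)/F₀ against vehicle, with F₀ being pre-drug fluorescence. Limited evidence indicates that nifedipine alone elevates Ca²⁺ in some non-excitable cells, so normalising after pretreatment could manufacture inhibition. Any drug-evoked increase will require an unrelated blocker, screened identically.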